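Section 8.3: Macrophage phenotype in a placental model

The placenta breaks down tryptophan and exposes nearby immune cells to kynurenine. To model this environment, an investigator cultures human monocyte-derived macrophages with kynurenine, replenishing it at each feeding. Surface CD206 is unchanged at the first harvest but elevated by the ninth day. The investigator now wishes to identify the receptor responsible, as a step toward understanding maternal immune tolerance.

Establish which molecule is acting before selecting a receptor. Kynurenine is known to activate the aryl hydrocarbon receptor (AhR), but macrophages can also process it into quinolinate. A long incubation may therefore expose them to both, and an AhR antagonist alone cannot distinguish the two.

Prepare vehicle, kynurenine and quinolinate cultures, matching the metabolites at a concentration relevant to the tissue. Duplicate this set with UPF648, which inhibits kynurenine 3-monooxygenase, the first enzyme of the conversion. Stain early and late, since a mediator should act ahead of its precursor. Measure quinolinate in cells and medium by mass spectrometry to verify inhibition.

Conversion is supported when the inhibitor removes the response to kynurenine but spares the response to quinolinate. Signaling work should then address the proposed route, in which NMDA receptor activation causes Foxo1 loss and frees PPARγ to raise CD206. That model derives largely from mouse cells and needs testing with antagonists and knockdown in human cultures. If no quinolinate forms, or kynurenine remains active despite verified inhibition, investigate direct signaling or another branch of metabolism.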